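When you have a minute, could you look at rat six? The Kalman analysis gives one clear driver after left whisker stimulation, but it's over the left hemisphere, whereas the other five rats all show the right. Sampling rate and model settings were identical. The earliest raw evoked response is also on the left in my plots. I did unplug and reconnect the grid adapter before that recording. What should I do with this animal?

My best bet is that the adapter went back reversed or with its banks swapped, exchanging left and right. Left whisker stimulation should reach the right cortex first, and since the raw response is also on the left, the problem lies upstream of the Kalman analysis. Hold rat six out of the group while you check the following:

1. Compare the adapter orientation with the pinout and any setup photographs. If it is untouched, photograph it, then feed a test signal into known contacts and see which channels respond.
2. Work out the channel map that a reversed connection would produce and replot the responses. You should get a compact focus over right barrel cortex at the usual latency.
3. Look at right whisker trials, if you have them. A response on the right supports swapped channels or side labels. Responses on the left for both sides suggest poor contact or damaged cortex on the right.
4. Check your notes, video and stimulator codes, as stimulating the wrong side is the next likeliest explanation.

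If you can independently confirm a wiring or labelling error, correct it, rerun and include the animal, documenting the change. Don't flip the data just to match the other five. If it stays unresolved, record again if possible, or report the results with and without rat six.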